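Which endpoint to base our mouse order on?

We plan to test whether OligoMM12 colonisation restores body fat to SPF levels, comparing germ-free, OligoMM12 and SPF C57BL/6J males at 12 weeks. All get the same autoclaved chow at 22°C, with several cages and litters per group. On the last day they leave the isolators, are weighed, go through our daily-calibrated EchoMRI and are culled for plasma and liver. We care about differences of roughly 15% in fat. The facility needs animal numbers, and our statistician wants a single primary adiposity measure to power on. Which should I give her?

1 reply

The natural candidates are percentage fat, EchoMRI fat in grams and a dissected depot, and the choice depends on which means the same thing in all three groups. Diet, temperature, sex and age are matched, so those won't separate them. Cage and litter effects matter for numbers, but you have several of each and your statistician can allow for clustering with any endpoint.

What isn't matched is the caecum. In germ-free mice it can hold several grams of watery, mucus-rich material, compared with well under a gram in SPF animals, and OligoMM12 mice usually fall between. That counts against percentage fat straight away, because gut contents inflate body weight by a different amount in each group.

Fat in grams looks like the fix, but the scanner still measures the caecum along with the mouse. It assigns proton signals to fat, lean and free water by their relaxation behaviour, using a model built for ordinary tissues. A large bag of viscous digesta need not be assigned cleanly, and some may register as fat. A lean young male might carry two or three grams of fat, so your 15% is only about 0.3 to 0.45 grams. Misreading a modest share of the caecal contents could create or hide that difference. Daily calibration confirms that the instrument is stable against its standard, without testing this, and extra mice won't average away an error that follows colonisation status.

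I'd give her the combined weight of both epididymal fat pads, in milligrams, without dividing by body weight. You are culling that day anyway, and the pads are well defined and quick to remove. They represent only one depot, but track overall fatness well in young chow-fed males. Power on a 15% difference using pad-weight variability, have the same person dissect every animal, and keep EchoMRI as secondary. I can't tell how large the scanner bias would be on your machine, but I'm fairly confident the pads are the safer basis for your order.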